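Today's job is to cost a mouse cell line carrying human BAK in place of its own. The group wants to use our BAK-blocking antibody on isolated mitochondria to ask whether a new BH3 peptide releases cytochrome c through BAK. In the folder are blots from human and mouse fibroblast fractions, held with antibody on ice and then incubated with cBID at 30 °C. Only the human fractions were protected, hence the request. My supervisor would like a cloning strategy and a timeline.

Most people would start by designing the replacement construct. But the whole project rests on the antibody failing against mouse BAK, and these blots don't establish that. An ortholog that binds slowly can leave the ice largely unoccupied. Once cBID is present, activation may remove the epitope before the antibody catches up, and the release can't be undone. The human lanes only tell me that the antibody is good.

Before committing months to a cell line, I need to let the antibody bind at assay temperature with no activator present.

1. I'll split fractions from each species between ice and 30 °C, and pre-incubate for 30 minutes with or without 0.1 mg/mL antibody. This is the comparison that decides the project.
2. If we have rate constants, I'll estimate equilibrium occupancy as C/(C + KD), and the time to reach 95% of that as 3/(kon × C + koff). C is the concentration of binding sites, assumed to be in excess, or about 1.3 µM for this much IgG. A KD near 1 µM would leave almost half the BAK free. Constants from soluble protein are rough guides for membranes and won't apply on ice.
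3. I'll save aliquots, then add cBID and measure release. Equally warmed tubes without cBID, with and without antibody, will reveal heat activation or deterioration.
4. I'll run the aliquots on a native gel, looking for a shift that tracks protection.
5. If the block is partial, I'll extend the pre-incubation until binding levels off, then increase the dose. Waiting can't fix low equilibrium occupancy.
6. I'll report the outcome with its temperature, time and concentration.

The evidence for this rescue comes from just one antibody, so ours may still fail. If it does, I'll cost the line. If it blocks well, we can test the peptide on the mouse mitochondria we already have.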